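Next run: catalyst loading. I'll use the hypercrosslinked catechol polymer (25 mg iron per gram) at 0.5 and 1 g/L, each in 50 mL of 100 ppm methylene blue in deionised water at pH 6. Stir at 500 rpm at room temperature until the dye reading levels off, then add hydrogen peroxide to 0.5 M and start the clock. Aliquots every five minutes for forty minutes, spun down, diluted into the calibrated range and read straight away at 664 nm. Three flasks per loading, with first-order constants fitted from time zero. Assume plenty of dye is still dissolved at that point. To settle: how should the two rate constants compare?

Let's begin with what 664 nm sees, which is intact dye still dissolved after the spin. It falls when the chromophore is destroyed or when dye sticks to the polymer. Adsorption could be large here, but we wait for it to level off before adding peroxide. Provided we use each flask's own plateau as its starting concentration, that uptake stays out of the fit. Bound dye can desorb as the solution clears and soften the decay, so we get apparent constants that need not scale exactly with loading. Reversing their order would take much stronger replenishment at the higher loading, enough to outweigh twice the iron, and that is unlikely with plenty of dye still dissolved.

Now suppose the polymer had no catalytic activity at all. Could the dye fade by itself, or could 0.5 M peroxide bleach it? Methylene blue is stable over forty minutes in ordinary room light, and unactivated peroxide attacks it slowly at pH 6 and room temperature. We would see a nearly flat line, with a loss of very roughly a few percent. That background would have to rival the catalytic rate to obscure the comparison, and it adds about the same small amount to both constants anyway.

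What changes between flasks, then? We go from 12.5 to 25 mg of iron per litre, or about 0.22 to 0.45 mM. Peroxide is in roughly thousandfold excess over iron, and the powder is dilute and well stirred, so the extra sites should be well supplied.

We should expect the 1 g/L flasks to give the larger rate constant, roughly twice that at 0.5 g/L as a first estimate, with dye partitioning and radical scavenging able to shift the exact ratio. The run is sound as planned, and its constants will describe decolourisation after adsorption has settled.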